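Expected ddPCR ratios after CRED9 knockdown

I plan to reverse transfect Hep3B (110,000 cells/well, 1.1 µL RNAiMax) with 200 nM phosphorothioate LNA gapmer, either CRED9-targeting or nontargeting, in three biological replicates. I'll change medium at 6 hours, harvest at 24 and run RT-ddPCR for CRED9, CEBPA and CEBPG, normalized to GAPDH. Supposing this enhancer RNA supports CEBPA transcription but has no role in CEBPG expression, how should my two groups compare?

Relative to the nontargeting group, you should see lower CRED9/GAPDH, lower CEBPA/GAPDH and essentially unchanged CEBPG/GAPDH.

The gapmer directs RNase H1 to cleave CRED9, which works well on nuclear RNA within 24 hours. CEBPA mRNA turns over within hours, so reduced transcription should be visible by harvest. Its fall will probably be smaller than that of CRED9, since the promoter and other enhancers still contribute, though the exact size can't be predicted. CEBPG does not depend on CRED9 under your assumption, so its fold change should be near 1.

Could 200 nM gapmer disturb mRNA levels broadly enough to distort this? Both groups receive the same chemistry, dose and lipid, so those general effects should largely cancel, and GAPDH normalization absorbs differences in RNA input. A sequence-specific off-target effect would have to reach one of your few measured transcripts, directly or through a regulator, and nothing here suggests that. A steady CEBPG ratio would itself argue against a broad disturbance. Expect CRED9 and CEBPA to fall together while CEBPG holds.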